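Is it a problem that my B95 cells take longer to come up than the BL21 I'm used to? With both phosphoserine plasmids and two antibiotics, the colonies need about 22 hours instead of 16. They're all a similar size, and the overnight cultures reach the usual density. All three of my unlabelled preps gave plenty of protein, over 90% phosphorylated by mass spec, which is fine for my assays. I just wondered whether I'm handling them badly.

No, that sounds normal, and nothing suggests you're handling them badly. B95 strains generally grow more slowly than ordinary BL21, and carrying two plasmids, the phosphoserine machinery and two antibiotics slows them further. Uniform colonies, normal overnight densities and three good preps at over 90% phosphorylation are what a healthy system looks like.

Keep your protocol, plate early enough to allow the extra six hours, and induce by optical density rather than your BL21 timings. Fresh transformations are a good habit with these cells, as is starting from several colonies. I'd only investigate if growth changed markedly or your yield or phosphorylation began to fall.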